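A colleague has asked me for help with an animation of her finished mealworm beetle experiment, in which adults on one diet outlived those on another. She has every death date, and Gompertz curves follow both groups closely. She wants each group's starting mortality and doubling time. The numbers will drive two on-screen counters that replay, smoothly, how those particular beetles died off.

Do I need another batch first? I would if she were claiming that the diet slows aging, since a benefit can divide differently between slope and baseline in a new cohort, despite tight intervals. But her counters only replay the beetles she already observed, so variation between cohorts never enters the job.

I'll fit h(t) = a·exp(bt) to each group as usual, starting from diet assignment, and send her a and ln(2)/b. Each counter can display its starting number multiplied by exp[−(a/b)(exp(bt) − 1)].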